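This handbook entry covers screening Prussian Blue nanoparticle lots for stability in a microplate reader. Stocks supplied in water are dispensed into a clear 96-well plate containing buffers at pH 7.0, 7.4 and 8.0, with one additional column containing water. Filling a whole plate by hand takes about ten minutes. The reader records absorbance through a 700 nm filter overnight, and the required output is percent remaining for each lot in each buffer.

The particles change pH as they enter the wells. At pH 7.4, expect their band to blue-shift and weaken by roughly one fifth almost instantly. Because this is reversible, normalizing to the water column overstates degradation.

1. Bring the plate and buffers to the run temperature, and include particle-free wells of each buffer so that backgrounds match.
2. Add stock to one column, mix, and read it within a minute before starting the next. This captures each well's 100% after the optical change but before appreciable decay.
3. Repeat the early readings. If they drop steeply, extrapolate to the dispensing time to recover the starting value.
4. Keep the 700 nm filter throughout. It works provided the reference uses it too.
5. Subtract blanks, divide each reading by that same well's starting value, and multiply by 100. A shared reference or fixed correction fails because the shift depends on pH and may differ between lots.
6. Check pH in spare wells before and after the run, because drift also alters the signal.
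7. Report the water column separately, since it shows only stability in water.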